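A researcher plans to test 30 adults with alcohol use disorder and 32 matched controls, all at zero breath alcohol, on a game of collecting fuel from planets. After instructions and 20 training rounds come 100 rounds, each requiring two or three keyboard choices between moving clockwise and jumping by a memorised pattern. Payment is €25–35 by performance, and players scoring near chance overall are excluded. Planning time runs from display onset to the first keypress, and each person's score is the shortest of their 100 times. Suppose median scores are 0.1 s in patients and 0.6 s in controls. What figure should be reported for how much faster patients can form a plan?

Let's start with what has to fit inside 0.1 s. We need to see the display, compare routes two or three moves deep and press a key. Merely reacting to a light takes roughly 0.2 s, so a press at 0.1 s was launched before the display could have been evaluated.

Now we walk through what else each step does. Training teaches the jump pattern, but also the rhythm of the rounds, allowing anticipation. The keyboard records choices, but can also register a held key or an extra tap from the previous round. Zero breath alcohol excludes intoxication, but leaves impulsivity and tremor untouched. Payment encourages care, yet one wasted round costs very little. Excluding near-chance players removes habitual guessers, but keeps someone who plans 99 times and slips once.

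Then we take the minimum, which selects exactly that slip. How common would slips need to be? At just 1% of rounds, about 63% of people would have at least one in 100, enough to set the group median. At 0.2%, only about 18% would. We could therefore get the whole gap from a tiny difference in stray presses, with identical planning speed. Even the controls' 0.6 s is their most extreme round and may involve little planning.

Could display or keyboard lag explain it instead? That is typically tens of milliseconds and shared by both groups, so it cannot supply half a second.

So we should report no figure for faster planning, neither 0.5 s nor sixfold. The patients' minima most likely reflect anticipatory or accidental presses. We should return to the individual rounds, report presses below roughly 0.2–0.3 s separately, and compare each person's median remaining time, checking sensitivity to the cutoff. We also need choice quality at matched difficulty, because responding sooner may simply mean planning less.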